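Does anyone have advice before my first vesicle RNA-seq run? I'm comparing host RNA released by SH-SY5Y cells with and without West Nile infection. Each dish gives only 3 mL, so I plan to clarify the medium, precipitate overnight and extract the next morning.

Infected cells shed virions alongside vesicles, and both precipitate, so your libraries would contain both. Virions are more vulnerable to heat, which lets you digest their RNA selectively. Mix RNase A (1 U/mL) into every clarified sample, controls included, then warm to 56°C for one hour. Spin (3,000 × g, 15 minutes, 4°C) and precipitate the supernatant. Don't omit the RNase, as heat-killed virus still leaves some RNA. This isn't widely validated, so confirm clearance by RT-PCR and plaque assay, and check that RNA-containing vesicles remain.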